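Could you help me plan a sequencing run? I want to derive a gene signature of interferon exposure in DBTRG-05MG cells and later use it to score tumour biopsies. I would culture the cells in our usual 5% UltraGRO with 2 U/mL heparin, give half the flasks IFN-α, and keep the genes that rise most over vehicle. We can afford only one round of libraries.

Your signature needs a resting reference, and this medium will not supply one. It raises phospho-STAT1, phospho-STAT2 and phospho-IRF3 in these cells within two days, along with IFN-α, IFN-β and MxA transcripts. Genes already elevated in vehicle flasks could miss your cutoff and be lost from every biopsy score.

1. Put both arms in 10% fetal bovine serum (FBS) without UltraGRO or heparin. This lowers the baseline, whereas halving the lysate leaves phosphorylation raised.

2. Obtain stock never grown in platelet lysate, and use it for sequencing if you can.

3. To qualify your present stock, culture it unstimulated in its usual medium, FBS, and FBS with 2 U/mL heparin. Include interferon-treated wells to confirm responsiveness.

4. Measure phospho-STAT1 and IFN-β and MxA mRNA in triplicate at 24 and 48 hours. Express everything relative to the never-exposed FBS cultures, since normalising within each medium hides the shift.

5. If the baseline is raised, try two or three FBS passages and measure again. Replace the stock if the signal remains.

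Order libraries only from FBS cultures with a low baseline.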